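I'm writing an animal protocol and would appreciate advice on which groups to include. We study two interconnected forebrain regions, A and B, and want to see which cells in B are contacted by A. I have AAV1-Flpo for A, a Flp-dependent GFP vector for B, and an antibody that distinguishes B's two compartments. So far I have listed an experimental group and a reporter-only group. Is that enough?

Add an anterograde tracer group and a FluoroGold group, both injected in A. Your reporter-only animals detect leak, but cannot reveal AAV1 traveling backward along B's axons.

First see whether A's terminals and the FluoroGold-filled somata divide differently between compartments. Everything depends on this, so find another landmark if they match.

Then count cells in neighboring, equal-area samples of each compartment, staying where the reporter spread. For every animal, divide the terminal-rich compartment's count by the total. GFP values close to FluoroGold's suggest retrograde transport, while values shifted strongly toward the terminals support putative recipients.

Contamination is roughly capped at (1 − GFP fraction)/(1 − FluoroGold fraction), assuming similar retrograde sampling and equal reporter efficiency across compartments. Include a constitutive reporter in the same capsid to check that both can be labeled.

A large return projection need not deter you. Despite one, 7 × 10^12 vg/mL AAV1-Flpo in rat external globus pallidus apparently labels mainly postsynaptic striatal cells. Other groups have had uneven results, so verify your own pathway.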